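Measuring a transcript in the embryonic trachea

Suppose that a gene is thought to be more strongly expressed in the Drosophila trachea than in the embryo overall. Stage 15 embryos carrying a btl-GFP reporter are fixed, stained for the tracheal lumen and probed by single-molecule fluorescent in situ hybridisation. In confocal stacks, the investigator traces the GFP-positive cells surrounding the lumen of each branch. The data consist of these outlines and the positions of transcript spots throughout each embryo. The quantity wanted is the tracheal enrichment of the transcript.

The ordinary ratio of spot densities is appropriate. A btl reporter misleads when fluorescence alone decides which cells enter the sample, as in sorting dissociated embryos. Labelled midline, amnioserosa, lateral ectoderm and endoderm are then pooled with trachea. In this design, each cell is accepted because it lies in the wall of a visible tracheal tube. Fluorescent cells elsewhere fall outside the outlines, so the reporter is doing the imaging job for which it is well suited.

For each embryo, count the spots inside the traced cells and divide by their volume, leaving out the lumen. Calculate the density for all embryonic tissue with the same detection settings. Correct both values for background using a negative control probe, and divide the tracheal density by the overall density. Check, as in any thick specimen, that detection does not fall away with depth.

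Treat embryos as the replicates, and report the mean log ratio with its confidence interval. The result can be described as tracheal enrichment without an additional enhancer.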